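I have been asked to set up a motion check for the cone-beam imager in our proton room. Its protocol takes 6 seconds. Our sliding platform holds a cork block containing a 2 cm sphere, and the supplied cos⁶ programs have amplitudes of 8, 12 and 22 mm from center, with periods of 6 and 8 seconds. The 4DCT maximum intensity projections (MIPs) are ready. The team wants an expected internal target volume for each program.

I'll begin with geometry. The sphere's volume is V = πd³/6 = 4.2 cc. Adding πd²A/2 for amplitude A gives swept volumes of 9.2, 11.7 and 18.0 cc, which the MIPs should approach.

I can't simply copy those into the cone-beam column. A cos⁶ target spends much of its cycle near exhale, and a quick rotation catches the remaining positions from too few angles. With long travel they become faint smears, and the contour abruptly collapses to little more than the sphere at exhale.

That makes amplitude my main decision. Up to 10 mm I expect the MIP volume, so the 8 mm program gets about 9 cc. From 15 mm I expect about 1.2V, which is 40% of the MIP or less, so the 22 mm program gets just 5 cc. The 12 mm program has to be measured, because I can't interpolate across a sudden drop.

Sinusoidal or hysteresis traces would be more forgiving, keeping around four fifths at 15 mm. With ours, switching reconstruction algorithm or choosing another period between 4 and 8 seconds won't help. I'll leave metal artifact reduction off, since it can bring on the collapse at 10 mm.

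I'll threshold everything at −600 HU and remove artifacts by hand in one fixed lung window. The 8-second programs need repeats because each scan misses part of the cycle, and volumes may differ by a few cc.

Then I'll register on stationary parts of the phantom and calculate Dice overlap with the MIP. Around 0.8 suggests a complete envelope, while 0.5 or less suggests collapse, however dense the contour looks. A 60-second scan should restore the envelope up to 20 mm, though I can't assume that at 22 mm.

These expectations rest on one scanner model and one target size, so I'll sweep the amplitude here before fixing tolerances. No collapsed contour gets recorded as the motion envelope.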